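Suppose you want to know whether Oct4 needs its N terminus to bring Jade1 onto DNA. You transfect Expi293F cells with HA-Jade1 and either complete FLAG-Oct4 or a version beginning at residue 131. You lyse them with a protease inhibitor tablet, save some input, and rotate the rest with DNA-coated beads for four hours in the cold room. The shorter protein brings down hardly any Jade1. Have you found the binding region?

You cannot tell yet. Shortened Oct4 can be selectively degraded during that cold rotation, after you saved your input, and your tablet barely inhibits the proteasome. So also put fresh MG-132, at 20 µg/mL, into every lysate and binding buffer. The evidence is thin, so blot whole reactions before and after binding, with and without it. Next, use the dimer-binding MORE element, where Oct4 recruits Jade1 better than on a simple octamer. Finally, divide bound Jade1 by input Jade1, because full-length Oct4 can lower the amount available.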